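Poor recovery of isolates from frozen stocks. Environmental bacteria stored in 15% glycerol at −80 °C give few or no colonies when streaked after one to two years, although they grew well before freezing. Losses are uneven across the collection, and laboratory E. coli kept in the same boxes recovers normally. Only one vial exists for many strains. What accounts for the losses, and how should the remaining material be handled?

The likeliest cause is that strains differ in freezing tolerance, compounded by warming whenever boxes come out. Laboratory E. coli is hardy, so its survival only argues against a major freezer failure. Thin or old starting cultures come next, then poorly mixed glycerol. Check whether losses follow taxonomy, frequency of use or preparation batch.

Stop streaking from single vials, and practise this rescue on a replaceable strain:

1. Keep the vial on dry ice and scrape out a generous chip.
2. Divide it between R2A broth (or the original medium) and R2A agar, whose pyruvate protects injured cells from peroxide. Omit antibiotics and retain any required salt.
3. Incubate at or slightly below the isolation temperature for two to three weeks, plating the broth periodically.
4. If that fails, thaw the remainder quickly, dilute tenfold in broth and culture all of it.
5. Check purity and 16S identity, since a single contaminant can overtake a broth.

For strains that remain unrecoverable, try old plates or colleagues' copies.

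Restock survivors from dense, early stationary cultures, thoroughly mixed with glycerol to 15 to 20%, and compare 5 to 10% DMSO for sensitive strains. Make at least three vials, keeping an untouched master in another freezer or liquid nitrogen. Counts after a week and six months will distinguish freezing injury from storage decline.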